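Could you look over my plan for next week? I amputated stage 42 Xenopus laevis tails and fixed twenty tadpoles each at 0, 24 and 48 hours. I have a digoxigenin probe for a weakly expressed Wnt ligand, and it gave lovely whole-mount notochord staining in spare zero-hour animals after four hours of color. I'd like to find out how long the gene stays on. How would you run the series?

Most people would stop everything when the zero-hour tails look ready, but that can fake a shutdown, because skin covers the cut notochord within a day and keeps reagents out. Optimize on your healed tails instead. Give them 15 minutes of proteinase K, 10-minute washes in PBS with 0.2% Tween, and about 24 hours in BM Purple with levamisole. Pilot the enzyme from 10 µg/mL at room temperature, with sense controls. These timings rest on limited qualitative evidence and may not equalize access, so verify any decline by hybridizing sections.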